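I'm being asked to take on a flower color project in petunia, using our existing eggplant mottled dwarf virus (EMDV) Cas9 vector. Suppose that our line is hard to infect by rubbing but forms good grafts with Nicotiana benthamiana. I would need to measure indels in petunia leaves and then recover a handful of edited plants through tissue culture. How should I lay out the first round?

My instinct is to put petunia on top. Yet in tobacco, with a phytoene desaturase guide, the rootstock position gives roughly three times the leaf editing. That is unproven in petunia, but it's my best starting point, and leaf sequencing will show whether delivery works.

I also shouldn't equate leaves with plants. Tobacco and N. benthamiana regenerants are edited at about half the leaf rate.

So I'll use petunia rootstocks, inoculate the N. benthamiana scions once healed, and raise at least double the shoots that the leaves imply. I'll genotype the first 20–30 and resize from there.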